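Undetected hunger can masquerade as damage or as inability. In nematodes, auxin is used to destroy tagged proteins, but high doses from ethanol stocks also give sparser bacterial food, for reasons unresolved. Poor growth may then be blamed on the missing protein.

Retinal pigment cells exposed to red light increase their nitric oxide signal in buffer containing pyruvate. Without fuel they show no change, possibly because respiration lacks input. In either experiment, feeding can decide the apparent result.

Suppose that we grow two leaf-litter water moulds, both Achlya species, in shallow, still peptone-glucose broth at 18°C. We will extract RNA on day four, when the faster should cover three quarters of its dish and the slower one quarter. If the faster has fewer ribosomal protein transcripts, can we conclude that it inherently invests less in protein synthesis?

Nothing establishes that both groups are still fed, and deprived cells usually scale back production.

| Case | Possible shortage | Tempting reading |
|---|---|---|
| Worms | Bacteria | Protein loss stunts them |
| Retinal cells | Fuel | They ignore light |
| Achlya | Amino acids | One species invests less |

The conclusion would be premature, because the faster species may read low from depletion. Related oomycetes in rye broth can remove half the free amino acids by 20% coverage and continue adding biomass after removing the rest.

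Those figures need recalibrating for Achlya. Measure amino acids, ammonium and glucose between 10% and 80% coverage, relative to uninoculated broth. Stage each species by whichever runs out first, harvesting with about half or more left, even on different days. Compare transcripts only between cultures whose residual concentrations are similar.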